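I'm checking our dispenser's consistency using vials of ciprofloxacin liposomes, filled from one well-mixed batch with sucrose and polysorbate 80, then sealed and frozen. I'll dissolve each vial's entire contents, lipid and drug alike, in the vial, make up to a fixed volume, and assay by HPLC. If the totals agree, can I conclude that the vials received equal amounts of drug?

Yes, within your assay's precision, although the recipe gave me pause. Additives tolerated in liquid can change a suspension on freezing. In ciprofloxacin liposomes, sucrose doesn't prevent agglomeration with polysorbate 80, whereas polysorbate 20 and Brij 30 are compatible, for reasons unknown. Even those mostly add a burst, with the remainder releasing at about half the unfrozen rate.

To mislead you, such changes would need a measurement that depends on where the drug sits or how quickly it moves. Yours may well clump, but clumping, leakage and crystallization all leave the same amount in a sealed vial, and you are dissolving everything. Run your ordinary standards, calculate the drug per vial, and judge the spread against your usual filling tolerance.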